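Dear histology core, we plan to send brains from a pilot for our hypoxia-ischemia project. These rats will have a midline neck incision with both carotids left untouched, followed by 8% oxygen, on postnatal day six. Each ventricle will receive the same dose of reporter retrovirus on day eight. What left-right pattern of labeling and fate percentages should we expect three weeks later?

Thanks for the details. Labeling after an insult can make percentages hard to compare, because the insult may change the totals beneath them. Following unilateral hypoxia-ischemia, the injured side yields fewer labeled cells, probably through loss of dividing progenitors, so a fate can gain share without gaining cells.

That imbalance depends on one hemisphere being harmed more than the other. Your pups have no ligation, and any effect of low oxygen reaches both sides alike. Expect similar totals and similar fate percentages, apart from ordinary injection scatter. We'll cut the same number of sections from each side, and you can compare the percentages directly.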